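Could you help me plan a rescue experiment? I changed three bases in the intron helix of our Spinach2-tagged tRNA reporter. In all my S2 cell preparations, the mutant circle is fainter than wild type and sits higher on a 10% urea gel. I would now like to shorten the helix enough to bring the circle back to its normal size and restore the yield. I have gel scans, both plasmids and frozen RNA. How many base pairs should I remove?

Hold off on the deletions, because you do not yet know that the circle is too long. Circles can retain structure in urea, and three substitutions could slow yours in every preparation with its length unchanged. Trimming could then damage a correctly spliced product. The endonuclease is thought to place its cuts mainly by measuring from the tRNA body, so low yield need not mean misplaced cuts either.

First, establish what needs rescuing. Predict both circles assuming normal cleavage, marking the substitutions that remain inside. Reverse transcribe your frozen RNA and amplify with outward-facing primers. A ladder with steps of one circle length supports a circular template. Sequence the junctions and align each to the corresponding precursor, looking for exon bases gained or intron bases lost. Should either circle resolve into two bands, read several clones or each band separately. A doublet can have a single junction, but pooled reads can miss a rare one.

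Next, check the yield. Divide circle signal by the sum of circle and precursor signals within each lane, using independent transfections. Compare both bands with a loading control, since an unstable precursor makes processing look better. Also run both precursors as in vitro transcripts, and stain with aptamer dye followed by a total RNA stain. Less fluorescence per unit of RNA in the mutant suggests misfolding and undermines the yield estimate.

Then let the sequences choose the rescue. If a boundary moved, design around the mapped change. If the junctions match, there is no extra length to remove. Try reverting the substitutions individually, and score efficiency. Shape or base modification would be your leading explanations for the shift, although neither is established and the evidence on such shifts is slim. Sequence any new construct that shifts, too.

Meanwhile, describe the mutant only as migrating more slowly for an undetermined reason.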